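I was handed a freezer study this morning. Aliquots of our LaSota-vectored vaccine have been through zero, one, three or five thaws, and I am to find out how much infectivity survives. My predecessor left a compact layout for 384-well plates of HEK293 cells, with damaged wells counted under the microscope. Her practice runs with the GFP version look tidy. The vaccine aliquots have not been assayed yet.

Those practice runs only tell me that the reporter is readable. The vaccine might merely round a few scattered HEK293 cells, so I would count infected wells as negative and understate what survives. Smaller wells won't fix that, and DF-1 could look untouched. I'll use adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin, looking on days 4 and 7 for aggregates or broken monolayers absent from trypsin-treated mocks. Support for this choice is limited, so I'll first run the unstressed vaccine on both systems in triplicate.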